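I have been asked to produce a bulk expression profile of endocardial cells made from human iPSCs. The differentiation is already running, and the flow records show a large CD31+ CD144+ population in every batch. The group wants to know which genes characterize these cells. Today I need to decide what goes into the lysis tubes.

The usual choice would be every double-positive cell, but vascular endothelium carries both markers too. I would be averaging two cell types, with vascular genes inflated and endocardial genes diluted.

I therefore need a second split. LEPR is enriched in endocardium, including valve, while CLDN5 marks vascular cells. NPR3 is tempting, but valve endothelium lacks it, so selecting on it would throw those cells away.

First I will find antibodies to extracellular epitopes and try them unfixed, with a vascular positive control for CLDN5. Then I will gate live singlets, take CD144+ events and set LEPR and CLDN5 boundaries with fluorescence-minus-one controls. LEPR+ CLDN5− cells become my sample, and CLDN5+ cells become my comparator. I will record the vascular share in each batch.

The sort is not widely validated, so I want qPCR before libraries. Both fractions should express CDH5, with ADGRG6 higher in my sample and PDGFB higher in the comparator. My label will be "endocardial-enriched", since these fetal-like cells may include both chamber and valve types.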